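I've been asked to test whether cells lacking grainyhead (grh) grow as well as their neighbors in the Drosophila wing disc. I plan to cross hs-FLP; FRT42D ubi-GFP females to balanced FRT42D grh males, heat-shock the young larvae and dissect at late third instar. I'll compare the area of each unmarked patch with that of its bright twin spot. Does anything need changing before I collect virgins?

Clones of grh on 2R ring a bell, so let me place the warning. It concerns removing the maternal contribution from embryos. Germline clones are normally selected with ovoD, and the common 2R FRT ovoD chromosome is lethal over grh, so the would-be mothers never emerge. That is why people make those clones over GFP and pick through the embryos.

My clones are somatic, and neither parent carries ovoD. The larvae I want are grh over an ordinary GFP chromosome with a working copy of the gene, so they are viable heterozygotes. Whatever causes the lethality, it can't act through a chromosome that isn't in my cross. I'm not genotyping embryos with a lacZ balancer either.

The usual reading therefore holds. After recombination, one daughter cell is homozygous for grh and has no GFP, while its sister has two copies of GFP and normal grh. Their descendants start growing together, which makes the twin a fair comparison. I'll set up the cross as written, dissect the GFP-mosaic discs and calculate the clone-to-twin area ratios.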